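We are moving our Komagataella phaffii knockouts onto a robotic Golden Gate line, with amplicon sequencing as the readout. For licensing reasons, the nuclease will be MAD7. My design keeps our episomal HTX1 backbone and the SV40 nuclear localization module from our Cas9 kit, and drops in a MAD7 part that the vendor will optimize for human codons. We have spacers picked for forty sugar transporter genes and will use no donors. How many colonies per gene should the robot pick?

Change the nuclease parts before setting that number. SV40 serves Cas9 well in this yeast, but usually leaves human-codon MAD7 nearly inactive, so the robot would mostly pick wild type.

Replace the SV40 module with the localization signal from K. phaffii Set7, fused in frame after full-length, stopless MAD7 and followed by a stop codon. Treat signal and coding sequence as one part. Even with Set7, different human optimizations can edit anything from a minority of colonies to most of them. Copy a version validated with Set7 exactly, and forbid vendor reoptimization. Failing that, compare several versions or use the developer's E. coli-optimized gene.

The evidence for this pairing is narrow, so pilot your assembly against GUT1. Compare transformant yield with empty vector, score 40–70 random colonies for poor growth on glycerol, and sequence several.

Then try several guides per transporter, since many will fail. For a measured edited fraction p, choose n colonies so that 1 − (1 − p)^n reaches 0.95. At p = 0.3, that means nine.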